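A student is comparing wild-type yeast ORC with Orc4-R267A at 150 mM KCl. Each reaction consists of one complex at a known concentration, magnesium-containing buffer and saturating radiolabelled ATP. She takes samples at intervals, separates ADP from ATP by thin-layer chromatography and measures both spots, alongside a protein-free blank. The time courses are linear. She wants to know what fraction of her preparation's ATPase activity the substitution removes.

This mutant misleads when a readout depends on origin occupancy, because it loses ATP-stimulated DNA binding under stringent conditions. Such experiments call for wild-type ORC with ATPγS. Her reactions, however, contain no DNA, and the signal is hydrolysis itself. Origin affinity cannot enter the result, so the ordinary comparison of mutant with wild type is correct.

Each cleavage moves one labelled molecule from the ATP spot to the ADP spot. The fraction converted is therefore f = ADP/(ADP + ATP), and differences in spotted volume cancel.

Let A be the starting ATP concentration, E the ORC concentration and k the turnover per complex. While little substrate has been used, the enzyme produces a concentration kEt of ADP in time t. Adding the initial ADP fraction, f₀, and spontaneous breakdown at fractional rate b gives f = f₀ + (b + kE/A)t.

She should fit each slope, s, take b from the blank and calculate k = (s − b)A/E. The fraction of activity removed is then 1 − k(mutant)/k(wild type), which she can report directly.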